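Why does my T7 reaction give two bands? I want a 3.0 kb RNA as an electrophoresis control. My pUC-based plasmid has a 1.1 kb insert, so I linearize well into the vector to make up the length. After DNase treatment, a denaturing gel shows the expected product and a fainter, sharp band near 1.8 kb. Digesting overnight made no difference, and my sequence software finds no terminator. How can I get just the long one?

Check whether the position 1.8 kb downstream of your transcription start falls within the replication origin. T7 polymerase can terminate inside pUC-type origins, sometimes about half the time, and longer digestion cannot change that.

If it does, move the origin out of the transcribed region. Subtract the distance between the start and the origin's near edge from 3.0 kb, and clone at least that much extra DNA into the insert. Then linearize at 3.0 kb, ahead of the origin. An origin-free PCR template also works. Keep just one T7 promoter, and repeat your gel on a small reaction, since new sequence may introduce stops.

Your faint band contains more molecules than its brightness suggests, because staining follows mass. Calculate S = short-band intensity/1.8 and F = long-band intensity/3.0. The fraction terminating is S/(S + F).

The precise stopping sequence is uncertain, but you can test its location. Inserting DNA before it should lengthen the short RNA by the same amount, while cutting farther downstream should leave that band where it is.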